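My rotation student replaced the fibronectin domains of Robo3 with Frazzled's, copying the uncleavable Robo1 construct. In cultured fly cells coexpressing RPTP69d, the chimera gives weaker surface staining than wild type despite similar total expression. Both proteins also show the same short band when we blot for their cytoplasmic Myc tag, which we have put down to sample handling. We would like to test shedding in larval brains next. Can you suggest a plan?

This pattern arises because the swap leaves Robo3 cleavable while disrupting its association with RPTP69d, which normally increases surface presentation. That is known only from culture, but it makes the chimera unsuitable for your brain experiment.

Identify the short fragment's new terminus by mass spectrometry, then make small substitutions there in native Robo3. Select for reduced ectodomain release and reduced Myc fragment/(fragment + full-length) at comparable expression. Advance only mutants that also retain Slit binding, RPTP69d binding, and the normal RPTP69d-driven gain in surface-to-total receptor. Then recheck cleavage in brains.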